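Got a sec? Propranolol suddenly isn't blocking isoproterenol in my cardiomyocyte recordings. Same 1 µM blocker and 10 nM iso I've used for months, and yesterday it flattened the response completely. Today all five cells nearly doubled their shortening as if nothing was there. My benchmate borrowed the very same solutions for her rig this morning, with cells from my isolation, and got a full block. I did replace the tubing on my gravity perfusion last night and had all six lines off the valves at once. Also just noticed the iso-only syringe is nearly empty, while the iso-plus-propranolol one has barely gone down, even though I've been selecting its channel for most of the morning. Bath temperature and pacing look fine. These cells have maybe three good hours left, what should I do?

You almost certainly swapped lines when you replaced the tubing, so the iso-plus-propranolol channel is delivering iso alone. That explains the wrong syringe draining, and your benchmate's full block clears both the solutions and the cells.

Send the outlet to waste, mark the syringe levels, and open each channel in turn to see which one drops. Check all six, since others may be crossed too. Reconnect them correctly, or just relabel the switches if that's faster. With everything closed, confirm that nothing drips. If the mapping is right, look for iso tubing that isn't seated in its valve and a kink or airlock in the blocker line.

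Refill the iso, making it fresh if it has sat out all morning because it oxidizes. Prime the lines, then flush the manifold and bath with control solution for a few minutes. Load a fresh aliquot of cells, as those in the chamber may be desensitized. Run your usual propranolol protocol, and confirm the iso-only response on a separate aliquot first, since propranolol washes out slowly.

The plumbing should take about fifteen minutes. If it still misbehaves, run just the essential lines through manual stopcocks or borrow your benchmate's rig. Flag this morning's five cells as misperfused and exclude them from the blocker data, then label both ends of each line once you're done recording.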